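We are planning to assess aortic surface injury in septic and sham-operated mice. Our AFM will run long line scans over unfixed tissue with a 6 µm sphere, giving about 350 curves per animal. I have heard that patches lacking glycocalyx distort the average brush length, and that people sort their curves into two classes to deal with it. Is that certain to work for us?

No, although it is where I would start. The distortion itself is real. On excised mouse aorta, depleted patches give short lengths and deep moduli about five times the covered value, so mixing them in reduces mean length and inflates mean modulus. Scanning in lines does not prevent that. How cleanly the classes separate after sepsis, with your sphere, is something your own curves must show.

Make a scatter plot of log deep modulus versus log length for each animal. If you see two clusters, put a companion piece of aorta in hyaluronidase, 5 U/ml for 2 h. Digestion should fill the short, stiff cluster at the other's expense and leave their centers about where they were. If it doesn't, stain for glycocalyx before equating stiff with depleted.

Pool any animal with a lone long, soft cluster. Where two clusters pass the test, try a two-component Gaussian mixture on the logged values, and compare sepsis with sham on two outcomes, the fraction of sites covered and the length at those sites.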